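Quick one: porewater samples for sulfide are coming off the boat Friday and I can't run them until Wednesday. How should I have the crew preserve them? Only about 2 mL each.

Have them fix it in zinc acetate immediately. This traps sulfide as zinc sulfide, which will easily keep until Wednesday.

Send labeled 2 mL screw-cap tubes preloaded with 0.5 mL of 5% (w/v) zinc acetate, along with these instructions:

- Collect porewater with a Rhizon or filter it straight from the syringe, keeping air contact brief. Never filter after fixing, as that removes the sulfide.
- Add 1.0 mL to the tube at once, with the tip below the liquid, then cap and shake. Record the volume if it's short.
- Store cold and dark at about 4 °C, and don't add acid. White cloudiness is normal.
- Make two or three field blanks with deionized water.

That leaves about 1 mL for other analyses. If pipetting on deck will be awkward, weigh the loaded tubes before and after the trip to get the true sample volumes.

On Wednesday, run the Cline methylene blue assay, reading at 670 nm against standards in the same zinc acetate matrix. Vortex just before subsampling because the precipitate settles, and dilute strong samples before adding reagent, since excess sulfide suppresses the color. Remember to multiply by 1.5 for the fixative.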